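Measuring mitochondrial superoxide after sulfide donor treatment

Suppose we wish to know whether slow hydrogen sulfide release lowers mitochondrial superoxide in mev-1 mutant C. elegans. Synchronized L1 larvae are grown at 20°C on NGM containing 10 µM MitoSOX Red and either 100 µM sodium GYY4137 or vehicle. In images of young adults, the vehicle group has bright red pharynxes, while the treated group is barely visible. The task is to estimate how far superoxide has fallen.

These images cannot supply that estimate. GYY4137 can quench MitoSOX on the plate, so the worms receive little working probe and look dark whatever their superoxide level. Neither unstained animals nor an oxidant-only control exposes this. Treatment and staining must be separated.

The evidence for quenching is limited and qualitative, and the chemistry is unknown, so begin with a check without worms. Prepare seeded plates with vehicle, donor, dye plus vehicle, and dye plus donor, keeping your intended mixing order and incubation time. Compare their color and fluorescence. Since unoxidized dye is dim, repeat the combinations in buffer with xanthine and xanthine oxidase to supply superoxide. Then calculate:

Retained signal = (dye with donor − donor alone) / (dye with vehicle − vehicle alone).

A value below one by more than replicate variation makes co-exposure unreliable.

Next, pilot the following procedure, which is reasoned but not validated.

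1. Raise synchronized L1 larvae to young adulthood at 20°C on donor or vehicle plates without dye.
2. Make identical donor-free staining plates for both groups, with 10 µM MitoSOX calculated over the total plate volume. Never premix the two reagents.
3. Wash the worms three times in M9.
4. Stain in darkness for the shortest time that lifts vehicle worms clearly above autofluorescence, since the treatment effect may fade.
5. Clear gut dye for one hour on seeded plates containing neither reagent.
6. Image at fixed settings and measure the terminal pharyngeal bulb in raw images.

Include control worms exposed briefly to donor just before washing. They should stain like vehicle worms, although this cannot exclude interference from internalized donor. Measure membrane potential too, because depolarized mitochondria take up less dye. Regard near-background signal as suspected probe failure, and confirm any decrease with a genetically encoded mitochondrial redox sensor.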